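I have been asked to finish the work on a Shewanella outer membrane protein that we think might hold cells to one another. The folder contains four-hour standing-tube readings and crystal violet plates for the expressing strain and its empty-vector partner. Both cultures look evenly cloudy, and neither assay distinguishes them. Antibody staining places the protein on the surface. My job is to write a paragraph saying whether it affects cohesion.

Neither assay pressed these cells together. Settling needs them to stick while suspended, and crystal violet needs attachment to plastic, so both could miss a protein that holds packed cells.

Before writing, I'll spin 5 mL of each strain at OD600 0.5 (3,200 × g, five minutes), leaving pellet and supernatant in place. Vortexing would erase the signal. I'll roll the tubes at 33 rpm and follow OD600 at the top for two hours, in three independent experiments. A smaller area under that curve than the control's would suggest stronger cohesion.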